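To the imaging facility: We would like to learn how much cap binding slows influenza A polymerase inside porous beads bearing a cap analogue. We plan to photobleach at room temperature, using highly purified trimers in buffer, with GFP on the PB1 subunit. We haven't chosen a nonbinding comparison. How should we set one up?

Use a cap-pocket mutant such as PB2 F363A. Resting an explanation on one mutation can mislead when it also breaks a second interaction that affects the readout. In cells, F363A trimers lose most of their association with RNA polymerase II, which probably contributes to their roughly fourfold faster movement.

That complication needs a host partner to be present, and your purified mixture has none. The wild type has no such contact for the mutant to lose.

Go ahead in the ordinary way. Confirm that the mutant assembles and has lost cap binding, load both trimers at equal concentration into the same batch of beads, bleach equal spots, and compare the half-recovery times.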